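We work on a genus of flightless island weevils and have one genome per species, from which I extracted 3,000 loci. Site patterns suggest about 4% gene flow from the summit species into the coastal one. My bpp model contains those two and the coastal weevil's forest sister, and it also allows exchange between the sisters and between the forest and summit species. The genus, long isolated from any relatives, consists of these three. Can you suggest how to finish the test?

Go ahead with that model. Weak signals from single sequences can change verdict when omitted species or gene-flow events are restored. Your triplet is already the whole genus, and you have allowed for the other exchanges, so there is no larger analysis to run.

Put a uniform prior on the introgression probability φ and check that independent chains agree. For each direction, compute B ≈ ε/Posterior(φ<ε) at ε=0.01 and 0.001. Above 100 indicates support, and 0.01 or below indicates rejection. Report φ with its interval, which single genomes may leave wide.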